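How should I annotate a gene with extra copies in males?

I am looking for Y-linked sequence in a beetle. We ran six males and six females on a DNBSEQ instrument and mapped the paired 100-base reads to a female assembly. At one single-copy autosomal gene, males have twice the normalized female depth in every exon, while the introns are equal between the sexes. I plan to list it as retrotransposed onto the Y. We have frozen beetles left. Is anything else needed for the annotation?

You need evidence of the copies' structure. A female assembly lacks the Y, so reads from Y copies must align to the autosomal gene to be counted there. If those copies have conserved exons and highly divergent introns, only their exonic reads will align. Complete duplicates then produce the same profile as retrocopies.

Your exon ratio, R = 2, implies about 2R − 2 = 2 extra copies. To learn what they are, obtain long genomic reads from both sexes.

First use a genomic aligner. Male excess across exons and introns, with many more variants in the introns, indicates complete duplicates.

Next, take the candidate reads, including clipped and unmapped ones, and run a splice-aware aligner such as GMAP. Genomic reads joining one exon directly to the next support a retrocopy. Do this even if the first pass shows no excess, because standard settings can miss true retrocopies. Keep the passes separate, since splice-aware alignment can leave most ordinary genomic reads unmapped.

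Confirm the structure in other males. Until then, annotate the exons as amplified, with either origin possible.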